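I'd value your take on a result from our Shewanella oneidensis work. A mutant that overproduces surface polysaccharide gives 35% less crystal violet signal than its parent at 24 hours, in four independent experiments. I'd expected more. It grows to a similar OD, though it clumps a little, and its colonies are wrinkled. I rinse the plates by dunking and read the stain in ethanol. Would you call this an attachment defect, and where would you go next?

I wouldn't call it an attachment defect yet. Wrinkled colonies and clumping suggest a cohesive strain, and my first suspicion is that its biofilm comes off as a sheet or pellicle when you dunk. Its altered matrix could also hold back more dye in ethanol than the parent's, giving a reproducibly low reading. A true defect is possible, since excess polysaccharide can mask adhesins or keep cells in floating aggregates.

Next, run both strains side by side, comparing dunking with gentle pipette rinses. Photograph the wells before and after, and watch for floating skins or flakes. If gentle handling closes the gap, the difference is in resistance to washing. After the ethanol reading, drain both strains' wells, even those that look clean, add the same volume of 10% acetic acid for an hour and read against that solvent. If the mutant releases more, convert both fractions to dye mass with standards in each solvent and see whether the totals still differ.

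To test attachment itself, let matched, well-dispersed suspensions sit on the same plastic for 30 to 60 minutes, rinse gently and count cells by microscopy. Add crystal violet readings at about 4, 8 and 24 hours to catch early formation followed by sloughing. Clumps distort OD, so check your matching with total protein.

Fewer cells at the earliest point, restored by complementation, would justify calling it an attachment defect. Until then, I'd report reduced ethanol-extractable crystal violet at 24 hours.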